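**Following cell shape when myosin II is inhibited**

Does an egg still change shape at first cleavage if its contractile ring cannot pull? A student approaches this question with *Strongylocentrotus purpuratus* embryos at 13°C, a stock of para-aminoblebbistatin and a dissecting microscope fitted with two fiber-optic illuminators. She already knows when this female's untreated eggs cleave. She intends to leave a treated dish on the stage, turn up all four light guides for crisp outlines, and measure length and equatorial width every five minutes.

The treated dish belongs in the dark, with a fresh sample taken for each measurement. Although para-aminoblebbistatin is described as photostable, 5–7 minutes of intense white fiber-optic light can lift its block without washout. Furrows form promptly and may finish division, probably because ring proteins are already assembled at the equator. A dish left on the stage could therefore show recovery that the student would mistake for shape change under inhibition.

She should proceed as follows.

1. Add the stock to rapidly vortexing calcium-free seawater to give 100 µM. Half that concentration permits substantial furrowing.
2. Transfer embryos into it about 60 minutes before first cleavage, wrap the dish in foil and keep it at 13°C.
3. Follow the timing of cleavage in a separate dish of solvent-treated siblings.
4. At each time point, withdraw 200–300 µL of treated culture, photograph it quickly in dim transmitted light and discard it. Take any embryos for fixation from the covered dish, also in dim light.
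5. After controls divide, test release at about 140–160 minutes after fertilization. Photograph a small sample, light it at full brightness for 5–7 minutes with the drug present, and photograph it again.
6. Count furrows and completed divisions separately, comparing them with treated siblings kept dark at the same temperature. Monitor warming under the lamps.

Embryos that remain blocked may elongate, flatten at the equator or constrict slightly some 20–30 minutes after controls cleave. These are the changes she should measure. Two nuclei eventually appear because nuclear cycles continue with a delay.

The evidence for release is qualitative and limited to this species. Light appears to inactivate the drug, but heat may contribute, and the threshold and active wavelengths are unknown. Trying several exposures at her own lamp distance and sample volume will show how long she can safely look.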